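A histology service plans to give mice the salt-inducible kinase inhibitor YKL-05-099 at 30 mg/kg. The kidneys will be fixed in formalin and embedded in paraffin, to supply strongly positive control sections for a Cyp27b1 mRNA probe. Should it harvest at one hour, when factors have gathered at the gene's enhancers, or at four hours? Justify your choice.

Model answer: A drug given to a whole animal may drive a response by more than one path, inflating the apparent role of its target. This compound can raise parathyroid hormone, an upstream activator of Cyp27b1, which probably explains its large effect on enhancer phospho-CREB. Evidence for that rise is mixed, so anyone claiming a mechanism should check hormone levels over time and compare an unrelated inhibitor such as SK-124.

That error, however, requires a claim about why the gene came on. The service needs only sections rich in its transcript, and the probe binds the same mRNA however it was induced. Hormone measurements and a second compound would add nothing. Transcript accumulates after the chromatin changes and peaks at about three to six hours, so the service should use the single drug as planned and harvest at four hours.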